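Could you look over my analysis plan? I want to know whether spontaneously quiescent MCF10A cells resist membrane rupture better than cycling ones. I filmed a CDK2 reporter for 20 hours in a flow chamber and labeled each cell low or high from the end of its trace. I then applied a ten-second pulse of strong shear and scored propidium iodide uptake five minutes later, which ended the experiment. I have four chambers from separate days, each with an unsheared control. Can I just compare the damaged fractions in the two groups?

Yes, compare the two groups as you have labeled them.

Starting labels become misleading when a stress acts over hours or days. Cycling cells then have time to enter quiescence, and their improved survival raises the average of the group still called cycling. Such experiments need continued CDK2 imaging, with converters analyzed separately. Your outcome is settled within five minutes, whereas entering quiescence takes hours. The label you recorded is therefore the state in which each cell met the shear.

1. Apply the same CDK2 threshold to every chamber, without looking at dye uptake. Use the preceding trace to distinguish sustained low activity from the brief low period after mitosis.
2. Calculate the dye-positive fraction in each group, and check background uptake in the unsheared controls.
3. Record detached cells for each group so that they do not silently vanish from the denominator.
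4. Take the difference between groups within each chamber, and report the mean and confidence interval across the four days.

Your result will describe whether starting state predicts immediate membrane damage.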